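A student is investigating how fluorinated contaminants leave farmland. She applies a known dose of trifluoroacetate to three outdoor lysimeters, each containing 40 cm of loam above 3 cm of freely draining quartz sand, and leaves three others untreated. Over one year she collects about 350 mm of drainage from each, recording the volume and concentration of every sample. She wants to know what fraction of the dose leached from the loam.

1. Most people would begin by totalling the mass in the bottles. How is that done?

Multiply each concentration by its sample volume and add the products for each lysimeter. Subtract the mean total from the untreated units, then divide by the applied dose.

2. When would a sand layer make that total misleading?

It misleads when the sand has drained and the compound gathers strongly at air-water interfaces. For PFOS, a tentative estimate is 65 mm of drainage per centimetre of sand before breakthrough, so this bed could delay it by over half the year's flow. Such a study should omit or size the bed, test it unsaturated and extract it afterwards.

3. Does that concern change her calculation?

It does not, because she is measuring trifluoroacetate. This very small, highly soluble ion has negligible surface activity and travels essentially with the water. The drained bed holds only a few millimetres of water, against 350 mm collected. She should use the ordinary totals and report the mean leached fraction with its variation among replicates.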